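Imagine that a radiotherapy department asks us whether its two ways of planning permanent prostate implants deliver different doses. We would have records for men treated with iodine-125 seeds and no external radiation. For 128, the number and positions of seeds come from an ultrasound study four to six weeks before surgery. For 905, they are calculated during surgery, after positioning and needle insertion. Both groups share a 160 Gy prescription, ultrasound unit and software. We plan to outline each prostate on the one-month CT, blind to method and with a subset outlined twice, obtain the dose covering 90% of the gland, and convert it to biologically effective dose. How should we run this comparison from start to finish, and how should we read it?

I start with the seeds, which can shift, migrate or be passed in urine. The one-month CT records those that remain, so such losses properly count towards each method's result. I would reconcile seed counts and source strengths with the records and use one dose calculation throughout.

Next, the dose falls on a gland that swells and recovers. Most swelling has subsided by one month, which suits iodine-125's roughly 60-day half-life, and the timing is shared. The outline then turns that dose into D90. CT borders are uncertain, but blinding makes a large difference in bias between groups unlikely, and the repeat outlines will show the noise.

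Finally, I wonder what besides planning travels with the group label. If the methods were used successively, operator experience could contribute appreciably. That would affect the explanation for a difference, while leaving the measured difference valid.

I would go ahead, checking scan intervals, gland volumes, hormone use and implant dates. I would report the mean D90 difference with its confidence interval, both unadjusted and adjusted for baseline differences, along with the spread and the proportion below a prespecified threshold such as 140 Gy. I would convert everyone with the same parameters: an α/β of 2 Gy and a one-hour repair half-time turn 160 Gy into roughly 169 Gy of biologically effective dose. That conversion preserves the ranking and adds no independent evidence. A higher D90 would mean better delivered coverage in this department, without establishing better cancer control or safety.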